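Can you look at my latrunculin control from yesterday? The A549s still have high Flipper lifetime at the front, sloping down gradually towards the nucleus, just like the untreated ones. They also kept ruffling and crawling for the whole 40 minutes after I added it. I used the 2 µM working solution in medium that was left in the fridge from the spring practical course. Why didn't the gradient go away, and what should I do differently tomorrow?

Your latrunculin had most likely gone off. At 2 µM, active drug should stop ruffling within minutes and then make A549s retract, and it isn't reliable after long storage in medium. Since yours kept crawling, you haven't yet tested whether the gradient depends on actin.

Tomorrow, use a new vial or a DMSO stock kept at −20 °C. Check whether it is latrunculin A or B, and choose A if you can, because B is less potent and loses activity in serum. Just before use, make 4 µM in warm imaging medium and add it to an equal volume in the dish, which mixes well and gives 2 µM. Keep the Flipper concentration constant and run a matched DMSO control.

Try a spare dish in transmitted light first. If ruffling hasn't stopped within ten minutes, switch stocks or use 1 to 2 µM cytochalasin D. Phalloidin staining will confirm disruption if you're unsure.

Then image the same cells before treatment and at about 2, 5, 10 and 20 minutes, with focus lock on. The early frames matter most, because rounding changes which membrane is in focus. If the cells collapse too quickly, drop to 0.5 µM.

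Judge the result by the gradual slope, starting 2 to 3 µm inside the edge. On glass, a narrow high-lifetime rim can remain even when the drug works, probably because the edge includes unattached membrane, which reads higher.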